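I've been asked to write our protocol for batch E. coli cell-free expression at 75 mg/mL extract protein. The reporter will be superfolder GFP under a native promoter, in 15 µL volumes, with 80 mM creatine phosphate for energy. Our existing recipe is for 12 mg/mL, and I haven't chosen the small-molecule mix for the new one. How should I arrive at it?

It would be economical to optimise in dilute reactions and then scale up the extract. But that means choosing settings in one regime for use in another, and the peak of a titration can move when its background changes sixfold.

The nucleoside triphosphates (NTPs) behave this way, though nobody is sure why. A dilute screen would tell me that high levels are inhibitory. I'd settle on the standard amount, and my concentrated reaction could then make far less than the old one.

More extract calls for more NTPs, so I'll titrate at 75 mg/mL itself, with 12 mg/mL alongside. My 1× will be 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP, kept outside the premix. I'll start at 2× with about 14 mM added magnesium and compare 1× and 3×. Then I'll retune magnesium, remembering that each 1× brings about 3.3 mM of nucleotide that binds it.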